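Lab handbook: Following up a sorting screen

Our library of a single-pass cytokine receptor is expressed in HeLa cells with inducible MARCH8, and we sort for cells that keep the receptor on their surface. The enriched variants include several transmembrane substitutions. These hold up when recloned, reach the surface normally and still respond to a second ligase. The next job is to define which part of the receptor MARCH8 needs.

1. Before naming a motif, replace the entire hydrophobic segment with equally long polyvaline. Even validated, ligase-specific mutations can introduce interference into a helix that only needs to be permissive.
2. Preserve boundary anchors, juxtamembrane regions and cytoplasmic lysines, so that only the helix is tested.
3. Confirm comparable surface expression, because failed delivery makes the test uninformative.
4. Compare downregulation with wild type. If it persists, the replaced side chains are dispensable and the hits probably interfere. Its loss supports a sequence requirement.
5. Until then, record the hits only as substitutions incompatible with downregulation.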